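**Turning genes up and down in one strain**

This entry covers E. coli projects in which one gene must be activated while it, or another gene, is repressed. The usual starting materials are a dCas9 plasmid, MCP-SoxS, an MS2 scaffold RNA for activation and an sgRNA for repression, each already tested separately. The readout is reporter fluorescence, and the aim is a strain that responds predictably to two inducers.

1. **Use one MS2 scaffold for every guide**, such as b2 with one 3′ hairpin. This matters most, because an unmodified sgRNA seems to monopolise dCas9 and can largely abolish activation, even without a target.
2. Assign roles by position. Bind roughly 81 bases upstream of the transcription start for activation, and downstream of the promoter for repression, which persists despite SoxS recruitment.
3. Express enough MCP-SoxS, because both guides now draw on it. Monitor background, which may rise too.
4. Limit guide expression and leak, because matched guides can still fill the available dCas9.
5. Read all four inducer combinations to confirm that each guide works at its site, alone and together.
6. Repeat with no binding site for the repressor, which separates competition from true repression. If inducing it lowers activation, reduce its expression and recheck repression.
7. Suspect leak if activation is weak only with the repression site present, even when that guide is uninduced.

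Findings elsewhere are inconsistent and severity depends on context, so perform these checks for each new strain.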